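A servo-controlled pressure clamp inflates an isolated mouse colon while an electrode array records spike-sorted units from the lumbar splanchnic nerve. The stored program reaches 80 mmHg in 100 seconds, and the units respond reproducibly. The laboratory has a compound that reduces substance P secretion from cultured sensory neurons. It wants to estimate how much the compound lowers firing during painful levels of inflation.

Write evoked firing as M + P, where M is mechanically driven and P depends on substance P. A pure release inhibitor removes at most P/(M + P). During brief inflation P is undetectable, so even complete inhibition looks inactive. Prolonged, strong inflation raises that fraction to roughly a third. Therefore program two slow reference ramps to 40 mmHg, apply drug or vehicle, and ramp to 120 mmHg over about 10 minutes. Divide evoked firing by the second reference's peak increase, and compare curve areas. Evidence is limited, so confirm that an NK1 antagonist lowers firing on this instrument.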